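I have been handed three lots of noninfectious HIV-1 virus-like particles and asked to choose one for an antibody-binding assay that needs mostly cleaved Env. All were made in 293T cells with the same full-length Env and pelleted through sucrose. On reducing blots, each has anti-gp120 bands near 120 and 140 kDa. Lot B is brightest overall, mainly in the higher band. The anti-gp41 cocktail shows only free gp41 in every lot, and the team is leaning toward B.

The choice turns on what the 140 kDa band is. If I count it as gp120, every lot looks fully cleaved and B wins on yield. But gp160 can run there, and a cocktail can miss it while staining free gp41 well. B could actually be the worst lot, so I will assign the bands before ranking anything.

First comes the check that matters most. I will confirm that our Env carries the 2F5 epitope in the membrane-proximal external region, then probe all three lots with 2F5 at 2 µg/ml beside known gp160 and Env-free particles. Faint specific staining of the upper band, with a clean lower band, is enough to support precursor. I can interpret an empty lane only if a comparable quantity of control gp160 is detected.

Second, I will denature and reduce aliquots, digest them fully with PNGase F, and blot with anti-gp120. Products around 60 and 90 kDa indicate gp120 plus precursor, while convergence near 60 kDa indicates glycoforms. Endo H will not do, since it can leave both species near 90 kDa.

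Third, I will run lectin blots at about 2 µg/ml. GNA should favor a mannose-rich precursor. AAL often prefers the lower band but may bind both. These are only supporting evidence, since sugars do not identify the polypeptide.

Fourth, if precursor is supported, I will rank the lots by lower/(lower + upper), using unsaturated, background-subtracted anti-gp120 intensities and never the anti-gp41 signals. Transfer, antibody binding and gp120 shedding make this approximate, so near ties should not decide anything.

My recommendation would then describe each lot as a probable mixture of cleaved and uncleaved Env. The cocktail's failure is unexplained and thinly documented, which is why I am testing our own strain. I will also note that pellets contain vesicles, so some precursor may not be on the particles. B stays on hold.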